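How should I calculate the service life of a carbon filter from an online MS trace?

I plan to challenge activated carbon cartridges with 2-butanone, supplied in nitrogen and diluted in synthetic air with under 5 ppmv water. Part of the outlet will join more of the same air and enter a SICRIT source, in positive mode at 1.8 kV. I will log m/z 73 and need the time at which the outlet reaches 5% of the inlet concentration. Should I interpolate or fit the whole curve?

The water specification is what catches my eye. In air that dry, butanone gives mostly fragments, leaving little at m/z 73. Early breakthrough could sit below your detection limit, making the cartridge seem to last longer however you fit the curve.

Humidify the added carrier downstream of the cartridge, so that the carbon still gets its dry challenge. Bubble 850 sccm through pure water, in about 1100 sccm total, and wait at least 8 minutes. Keep that humidity and dilution constant for blanks, standards, inlet and outlet. Calibrate across the whole range, because proton-bound dimers appear at higher concentrations. Then convert the trace to concentration and interpolate the time at which outlet divided by inlet reaches 0.05.

Will that guarantee a precise service life? No. Humid carrier gives mainly intact MH⁺, but how much it tightens repeatability remains an open question. Measure a standard at 5% of the inlet level several times, before and after a run. Once it is steady and clearly above the blank, use the interpolated time from the humidified measurement.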